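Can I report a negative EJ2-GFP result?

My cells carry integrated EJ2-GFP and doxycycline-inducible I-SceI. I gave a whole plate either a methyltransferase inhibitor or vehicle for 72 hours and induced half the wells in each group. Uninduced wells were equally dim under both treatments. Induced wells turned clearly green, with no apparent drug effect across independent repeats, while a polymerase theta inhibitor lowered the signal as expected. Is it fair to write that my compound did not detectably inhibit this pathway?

Yes. A flat result can mislead when a drug generates GFP independently of the nuclease, offsetting a real fall in repair. Your uninduced wells had the same drug exposure and stayed as dim as vehicle, so that is not happening here, and there is no need to switch to pre-cut plasmids. Subtract the uninduced percentage from the induced percentage, divide drug by vehicle within each repeat, and report the ratio with its confidence interval. Show the uninduced values too, and limit the claim to this dose, duration, and cell line.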